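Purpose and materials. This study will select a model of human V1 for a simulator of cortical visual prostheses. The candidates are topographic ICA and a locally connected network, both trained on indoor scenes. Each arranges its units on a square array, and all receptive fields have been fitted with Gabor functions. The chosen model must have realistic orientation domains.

The primary outcome will be orientation clustering in visual space. An array can substitute for cortex only when its retinotopy is globally smooth. Topographic ICA keeps only local order, so it can display pinwheels while its receptive fields form a salt-and-pepper mixture.

After poor fits are removed, each candidate's units will be displayed at their fitted (x, y) centers on a cyclic orientation scale, with no interpolation. An array map will be accepted only where x and y are verified to vary smoothly across the entire array.

Orientations will be partitioned into K = 4, 5 and 6 equal intervals. The M centers in each interval will be counted in B ≈ M equal squares, giving proportions p and the divergence D = Σ p log(pB). Empty squares contribute nothing. The reference will be 10,000 draws of M uniform points over the same area.

Unremarkable or low divergence will count against a candidate, provided that simulated domains are detectable under matching conditions. High divergence will count in its favor only if it also stands out when orientations are randomly reassigned among the centers.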